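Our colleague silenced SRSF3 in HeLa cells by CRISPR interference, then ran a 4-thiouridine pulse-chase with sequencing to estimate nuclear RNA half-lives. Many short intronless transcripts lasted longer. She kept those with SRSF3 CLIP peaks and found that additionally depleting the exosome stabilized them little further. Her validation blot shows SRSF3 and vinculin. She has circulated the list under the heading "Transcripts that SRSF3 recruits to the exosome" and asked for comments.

The heading goes beyond the data, chiefly because the blot omits the decay machinery. SRSF3 knockdown in HeLa also lowers RBM7, ZCCHC8 and MTR4, the subunits of the exosome adaptor NEXT. Any NEXT substrate could then last longer, including one that happens to carry a CLIP peak. The double depletion does not help, since direct recruitment and adaptor loss both predict little added effect.

I recommend the following work, with priority given to the first item.

1. Reprobe all lysates, including controls and double depletions, for SRSF3, RBM7, ZCCHC8, MTR4, RRP40 and vinculin. Co-depletion is known from westerns after siRNA treatment, and its size is uncertain, so establish its extent in this line.
2. Run control lysate at full, half, quarter and one-eighth loads, so that faint bands can be quantified.
3. For any diminished partner, examine expression and splicing in the existing reads. Normal reads cannot clear it, because MTR4 protein can decline without an evident mRNA change.
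4. Repeat with independent guides, and silence SRSF1 and SRSF7 for comparison. Concordant guides or an SRSF3 rescue would argue against off-target effects while leaving the indirect route open.
5. Measure promoter upstream transcripts in the nuclear samples, with RRP40 depletion as a positive control. If they rise with her candidates, decay is probably impaired broadly.
6. Re-express whichever partners were lost, and confirm recovery of the entire complex by western. MTR4 alone should not be expected to bring back the other two, so its failure to rescue would not prove direct action.
7. Mutate the SRSF3 sites in a few candidates and measure their decay in unsilenced cells. Sample both nucleus and cytoplasm, as export may also change.

Recruitment remains plausible, since SRSF3 associates with RBM7 and the exosome. For now, the heading should read "Transcripts stabilized by SRSF3 depletion," and the discussion should name NEXT loss as a possible cause.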